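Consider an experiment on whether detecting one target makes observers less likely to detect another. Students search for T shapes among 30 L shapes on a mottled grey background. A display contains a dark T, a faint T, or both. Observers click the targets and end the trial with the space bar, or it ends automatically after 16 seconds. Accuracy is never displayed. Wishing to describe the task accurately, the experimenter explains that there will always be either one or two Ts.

The word "always" gives observers a stopping rule. Until they find a T, they know that their search is incomplete. Once they have one, they may reasonably leave. The extra persistence rescues many lone faint targets but does little for finding both members of a pair. Because the subsequent search miss (SSM) effect is measured against single-target accuracy, it expands even though dual-target performance is about the same.

The essential step is therefore to keep an empty display believable. State that "each display may have zero, one or two Ts," make no contrary promise during training, and let the space bar work before any click. Some target-free displays can be added to avoid misleading anyone.

Next, match the stimuli. Each dual-target display should yield two single-target displays, made by turning one T or the other into an L. Distribute these related displays across blocks.

For every observer, calculate SSM = P(dark T hit alone) × P(faint T hit alone) − P(both hit on dual-target trials). The first term predicts joint success under independent detection.

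Before the main run, pilot the task and compare the total durations of single-target hits and misses, assigning 16 seconds to timeouts. Observers who accept that a display can be empty should spend roughly as long on each. Misses that occur mostly by timeout, especially alongside frequent false clicks, call for another look at the instructions and controls.

Finally, publish the exact wording with separate single-target and dual-target accuracies. A difference between experiments that lies only in the baseline does not demonstrate poorer detection of second targets.

Wording should matter less when every trial brings feedback or lone targets are almost never missed. If the real task being modelled guarantees a target, preserve that guarantee and confine the conclusion to that task. No wording is free of expectations, the size of the inflation is known only roughly, and untimed search would need its own pilot.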